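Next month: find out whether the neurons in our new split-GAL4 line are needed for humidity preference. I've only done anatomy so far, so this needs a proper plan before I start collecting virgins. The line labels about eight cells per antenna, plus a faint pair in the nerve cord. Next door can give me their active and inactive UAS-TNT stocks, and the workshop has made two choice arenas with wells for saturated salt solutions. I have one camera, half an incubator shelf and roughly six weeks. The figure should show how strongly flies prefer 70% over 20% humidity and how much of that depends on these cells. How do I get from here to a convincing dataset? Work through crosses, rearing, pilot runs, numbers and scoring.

I'll compare split-GAL4 driving active TNT with the same driver driving inactive TNT, plus driver-only and active-TNT-only controls outcrossed to one background. The parental controls will give the figure's normal preference, because expressing inactive TNT can sometimes weaken a behavior itself. In week one I'll expand stocks and collect toxin virgins, then cross ten to five driver males per vial, flipping every three days. Everything stays at 25°C on a 12:12 cycle, and I'll select against balancers so offspring carry both split halves.

While those develop, I'll pilot with wild type. Saturated sodium chloride gives about 75% and lithium chloride about 11%, but mixing pulls them together, so I'll measure at fly height and try potassium acetate if the dry side is too dry. The wells need excess crystals and mesh covers. I'll start with an hour's equilibration, 20 flies of one sex and 30 minutes of filming both arenas in darkness under infrared. Equal humidity on both sides should give no bias. Hydration shifts preference, so I'll compare zero, two and four hours without food or water, then fix whichever gives a steady moist preference, ideally above 0.4.

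Weeks four and five are for data, using flies aged four to seven days and at least two days clear of CO2. I'll aim for 16 fresh groups per genotype, enough to detect a difference of about one standard deviation. That is 32 paired runs, or four a day for eight days, with genotypes coded and arenas and humid sides balanced. Week six is spare.

My index will be humid minus dry counts over the total, averaged across the last ten minutes. I'll plot each group as one point, with confidence intervals for differences from each control, accounting for day. If inactive TNT falls between the parental controls and active TNT, I'll report the total deficit but attribute only the gap between the two toxins to synaptic block. Walking speed will check for motor defects. The nerve cord pair remains a caveat, so I'll look for a second driver that lacks it. If TNT does nothing, I'll confirm expression by staining and try Kir2.1 next.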